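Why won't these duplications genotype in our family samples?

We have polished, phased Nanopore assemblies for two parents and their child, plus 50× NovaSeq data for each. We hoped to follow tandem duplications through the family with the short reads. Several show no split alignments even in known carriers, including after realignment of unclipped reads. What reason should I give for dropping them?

You can't give one yet. People often say that the junction looks just like the reference, but in human Illumina data most unsupported duplications have recognisable junctions that are rarely read correctly.

Extract each carrier's allele with 2 kb flanks, keeping variants at least 4 kb apart. Insist on one event of the right size, three or more closely matching spanning reads and no leftover variants. A Nanopore consensus error could fake both novelty and bad sequencing.

Slide a read-length window across the breakpoints. What share of windows aligns better to the reference with only that duplication added than to the plain reference? Under 0.3, the junction really is uninformative.

Next, map that person's NovaSeq reads to the allele and count exact matches across the junction, since ordinary depth hides the shortage. A share of at least 0.5 with fewer than five reads points to poor sequencing. Compare with duplications that did genotype.

Evidence across platforms is limited, so simulate matching reads from your assemblies. Poorly sequenced, distinctive junctions should then gain support.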